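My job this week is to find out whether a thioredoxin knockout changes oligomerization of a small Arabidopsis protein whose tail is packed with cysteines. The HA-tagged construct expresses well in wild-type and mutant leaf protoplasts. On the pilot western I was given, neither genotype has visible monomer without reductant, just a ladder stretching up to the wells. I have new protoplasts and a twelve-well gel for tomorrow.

Those matching ladders cannot settle it. A subunit tethered once probably stays in the ladder just like one tethered five times, and breaking every bond would erase the distinction as well. Breaking only some should expose it.

I'll lyse without reductant, adding N-ethylmaleimide to cap thiols. Each lysate then goes into SDS buffer at 0, 1, 4, 10 and 30% β-mercaptoethanol. The series is a guess, but I want it wide because even the customary 4% may leave this tail partly linked. Protein concentration, timing and heating must match. Genotypes go side by side, with a reductant-free untransfected sample shielding the zero pair.

After transferring the gel and wells, I'll compute oligomer/(monomer + dimer + oligomer). The dose where wild type shows both monomer and oligomer becomes my fixed condition for independent transfections. As this is not well validated, I'll check that oligomer declines with dose and that the genotype difference keeps its sign. That measures how well the complexes withstand reductant, without giving their abundance in cells. If capping alone restores measurable monomer, the zero lanes will do.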